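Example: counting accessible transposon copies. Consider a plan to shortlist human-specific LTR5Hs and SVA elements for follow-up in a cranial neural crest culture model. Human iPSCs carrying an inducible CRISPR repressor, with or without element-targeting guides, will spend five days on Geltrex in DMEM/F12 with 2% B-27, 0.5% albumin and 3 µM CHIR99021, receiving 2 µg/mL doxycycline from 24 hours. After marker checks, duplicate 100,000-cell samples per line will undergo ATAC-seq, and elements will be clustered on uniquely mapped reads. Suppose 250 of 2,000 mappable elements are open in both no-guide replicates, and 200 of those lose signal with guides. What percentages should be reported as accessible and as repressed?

Report 12.5% of mappable elements as accessible, and 80% of those accessible elements as repressed by the guides. The repressed set amounts to 10% of all mappable elements.

The first figure is 250 divided by 2,000. Mappable elements are the right denominator because the analysis uses uniquely mapped reads, and copies too similar to tell apart cannot be scored as either open or closed. Requiring signal in both no-guide replicates gives a clear criterion for calling an element open.

The second figure is 200 divided by 250. Only an element that was open to begin with can lose accessibility, so the accessible set is the right denominator for describing the response to the repressor. The other 50 elements, or 20%, did not detectably lose signal. Here, repressed means a loss of ATAC-seq signal.

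Might another differentiation protocol open a different set of copies? It could shift the membership somewhat, since signals such as Wnt activation by CHIR99021 influence which transcription factors are active. That would matter if the claim were that these elements define cranial neural crest under all conditions. The aim, however, is to choose candidates for follow-up in this culture model, so the elements open under this protocol are exactly the ones wanted. Both lines also receive the same medium, matrix and doxycycline and undergo marker checks, so the choice of protocol cannot explain the loss of signal with guides. Neither percentage needs adjusting.

A suitable report would read: "In day-five cranial neural crest cultures, 250 of 2,000 mappable LTR5Hs and SVA elements (12.5%) were accessible, and 200 of these (80%) lost accessibility with targeting guides." Those 200 elements form the shortlist.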